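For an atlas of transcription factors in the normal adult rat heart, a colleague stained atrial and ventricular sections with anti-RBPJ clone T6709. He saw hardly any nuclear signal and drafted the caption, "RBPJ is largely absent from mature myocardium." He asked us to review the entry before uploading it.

The caption goes beyond what this stain can show. In mouse heart, T6709 signal reflects Notch activation, and resting tissue is almost unstained even though it contains RBPJ. The same could explain these slides. He should map the protein with a total-RBPJ antibody, such as rabbit monoclonal D10A4, after confirming its suitability for rat sections. Because the evidence comes mainly from mice and laboratories disagree, he should compare both clones on adjacent sections, including injured heart as a T6709 positive control. Specific nuclear staining with D10A4 would overturn his caption.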